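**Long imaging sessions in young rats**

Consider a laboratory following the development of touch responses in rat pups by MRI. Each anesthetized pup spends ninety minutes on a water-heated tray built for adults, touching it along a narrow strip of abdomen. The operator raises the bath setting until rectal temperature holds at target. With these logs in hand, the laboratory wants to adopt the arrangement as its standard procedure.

Measure the temperature between skin and tray, directly over the water channels, before approving the procedure. A rectal probe cannot reveal how hot this interface becomes. The pup loses heat over most of its surface and regains it through one strip, so that approximately:

contact − core temperature = (heat loss − metabolic heat) / (contact area × conductance per unit area).

In mice, floor heating alone can bring the interface to 44–47 °C while the back remains near 35 °C. This is enough to excite heat nociceptors and might alter sensory responses. Those values rest on limited evidence, may overstate temperature at receptor depth, and cannot be assumed for pups or another tray.

Calibrate thin fiber-optic probes in the magnet, where they can read several degrees low. With core temperature steady, record over the channels, under mid-trunk and chest, and at the back, scalp and surrounding air. Do not average the sites.

If contact exceeds about 39 °C, warm the enclosure to roughly core temperature so that the floor can run cooler, preferably with the pup on a grid. Confirm that rectum, back and abdomen stay within about 0.5 °C of target.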